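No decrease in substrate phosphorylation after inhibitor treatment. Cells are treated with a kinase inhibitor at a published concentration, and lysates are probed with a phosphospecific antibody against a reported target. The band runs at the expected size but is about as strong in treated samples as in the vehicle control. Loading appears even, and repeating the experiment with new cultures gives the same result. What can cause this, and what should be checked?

The likeliest cause is that the kinase isn't being inhibited in your cells, since published doses transfer poorly between cell types and media. Try a fresh stock at 0.3, 1, 3 and 10 times that dose, sampling at 15 minutes, one hour and four hours. Blot for your target alongside an autophosphorylation site or a well-established substrate. If neither responds, suspect inactive compound, serum binding or efflux, and try a chemically unrelated inhibitor, lower serum or, in yeast, a pump-deficient strain. In liquid yeast cultures, inhibition by the covalent inhibitor CMK can fade within about one cell cycle. This varies between labs and kinases, so check whether the band drops at 15 minutes and then returns. If so, harvest early or try redosing every 20 to 30 minutes.

Next, the antibody may recognize unphosphorylated protein or another protein of similar size. Treat lysate with lambda phosphatase, with and without phosphatase inhibitors. A band that survives is not phosphospecific, while one that persists in a substrate knockout or site mutant is not your site. Either calls for another antibody or a Phos-tag gel.

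If the control substrate responds and the antibody passes, the phosphate may turn over slowly, or another kinase may maintain it. Adding inhibitor before stimulating the pathway reveals the first, because it tests new phosphorylation. Depleting the kinase tests the second, and an unchanged signal then means you need a different readout.

On the same blot, run half and quarter loads of the vehicle sample and probe for total substrate, because a saturated signal can hide a substantial decrease.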